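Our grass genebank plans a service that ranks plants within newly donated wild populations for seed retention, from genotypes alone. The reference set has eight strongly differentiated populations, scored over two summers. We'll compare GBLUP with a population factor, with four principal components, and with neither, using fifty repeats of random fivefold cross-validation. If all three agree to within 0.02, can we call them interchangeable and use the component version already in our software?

Consider who gets tested in that comparison. Every held-out plant leaves members of its population behind in training, a benefit that no new donation will enjoy. Agreement under those conditions says little about behaviour without them, because close relatives can cover for a model's weaknesses. Once they are gone, fixed structure terms can matter, probably because a factor wastes informative population contrasts and component slopes extend unchecked into new territory.

Fifty repeats would just make you very sure of a tie within your eight reference populations. You could still send a curator a badly ordered list for an unusual donation, and seed-shedding plants would be recommended as good retainers.

You could therefore call the models equivalent only for populations already represented. In new ones, a factor often loses some within-population accuracy, and components can be harmless several times and then lose a great deal. Other labs don't uniformly find these penalties, so let your own collection decide.

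Treat each reference population as a mock donation. Hide all its phenotypes, keep its genotypes in the relationship matrix, and train on the remaining seven, adjusting for summer while preserving population differences. For each model, correlate predictions with seed retention inside the hidden population. Read all eight results, since an average can bury one serious failure. Launch with the intercept-only version unless another consistently beats it in that test.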